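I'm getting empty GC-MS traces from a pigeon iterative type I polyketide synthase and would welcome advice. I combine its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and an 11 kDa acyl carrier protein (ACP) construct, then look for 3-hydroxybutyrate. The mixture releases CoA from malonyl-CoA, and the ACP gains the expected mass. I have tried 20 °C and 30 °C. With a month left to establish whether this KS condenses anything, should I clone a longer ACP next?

Before cloning, compare your construct with *E. coli* holo-ACP. Excised carriers of several lengths can all fail with a KS that accepts this stand-alone bacterial protein. The precedent is slim, though a bird enzyme is a good candidate. Neither of your signals shows contact with the KS, and CoA release may just be hydrolysis.

First, measure holo content, KS acetylation and loading of both carriers by mass spectrometry, including a no-AT sample. If priming or loading fails, preload apo-carriers using Sfp and the appropriate acyl-CoA.

Next, give each carrier its own tube at 100 µM holo protein. Add KS-AT and KR at 5 µM apiece, acetyl-CoA and malonyl-CoA at 50 µM apiece, and 4 mM NADPH. Allow three hours at room temperature. Heat in 0.35 M KOH for 20 minutes at 65 °C, then acidify, extract, dry and silylate.

A peak matching your standard, suppressed by cerulenin and absent with a catalytic cysteine mutant, shows condensation. Should both carriers fail, check acetoacetyl-ACP reduction and spend your remaining time on full-length protein, because trimming may have compromised the KS.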